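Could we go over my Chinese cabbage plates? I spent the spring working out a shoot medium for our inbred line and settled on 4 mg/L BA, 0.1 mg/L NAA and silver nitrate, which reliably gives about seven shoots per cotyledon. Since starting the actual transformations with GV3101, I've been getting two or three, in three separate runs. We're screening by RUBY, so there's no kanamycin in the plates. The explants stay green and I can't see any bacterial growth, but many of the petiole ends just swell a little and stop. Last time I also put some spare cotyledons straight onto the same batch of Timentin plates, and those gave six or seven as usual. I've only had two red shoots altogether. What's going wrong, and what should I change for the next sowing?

My best bet is the infection itself, which can halve regeneration in Chinese cabbage without browning or visible overgrowth. Infected explants can also need more auxin, so the NAA you settled on in spring may now be too low. Your spare cotyledons largely clear the medium and Timentin, but they skipped both the bacteria and the co-cultivation handling.

Keep BA at 4 mg/L and retune NAA on infected explants, trying 0.1, 0.2, 0.5 and 1 mg/L. Also germinate half the seed on 50 µM tenoxicam and half with solvent alone, to check whether it helps your line. It dampens plant defences and may recover part of the loss. Use it only during germination, as adding it with the bacteria or afterwards seems not to help.

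I'd go gentler too. Cut four or five day old cotyledons. Resuspend log-phase bacteria at an OD600 of about 0.1 to 0.2 in liquid MS with 100 µM acetosyringone, dip only the petiole ends for about two seconds, and blot. Co-cultivate for two to three days at about 22 °C, then move them to Timentin and silver nitrate with the cut ends just in the agar.

The next suspect is the handling itself, such as long soaking, drying out, or days on a different medium. Ethylene may also contribute, especially if you omit silver during co-cultivation, so use micropore tape and restore the silver promptly afterwards.

Include untreated explants and a mock inoculation taken through every step, with about 30 explants per treatment. If the mock also drops, fix the handling. If only infected explants drop, it's the bacteria. If shoots stay low, try two days of preculture on shoot medium, and compare ODs of 0.05, 0.2 and your current density. Score red sectors at seven to ten days and shoots at about four weeks, and choose by red shoots per explant.

Two red shoots isn't surprising without selection, since transformation in this crop is often a few percent or less and untransformed cells compete freely. Restoring seven shoots won't necessarily fix that, so plan on a few hundred explants, and trim green shoots away from red callus. Kanamycin suppresses regeneration further, so add mild selection after a week's recovery only if red sectors still never make shoots and your vector carries a plant marker. If red sectors are scarce at every density, try EHA105.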